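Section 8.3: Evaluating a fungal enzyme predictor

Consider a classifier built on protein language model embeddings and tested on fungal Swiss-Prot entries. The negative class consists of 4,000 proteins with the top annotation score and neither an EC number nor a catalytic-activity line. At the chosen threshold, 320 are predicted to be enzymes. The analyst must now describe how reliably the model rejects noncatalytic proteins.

Reporting that the model misclassifies 8% of nonenzymes would count every correctly recognized enzyme among the negatives as a mistake. Even richly annotated entries may record catalysis only in other fields. As a loose guide, expect around a tenth to show catalytic evidence and little more than half to have a supported noncatalytic role. These proportions rest on limited annotation evidence and must be checked for each dataset.

Retrieve the newest full record for every negative, and grade it without seeing its prediction. Identify pseudoenzymes, inhibitors and noncatalytic subunits before trusting names. An *enzyme* has an explicit EC, reaction or catalytic Gene Ontology annotation. A *likely enzyme* has only name, family or tentative support. A *nonenzyme* has a recognized noncatalytic role and no catalytic evidence. The remainder, including conflicts, are *uncertain*.

Next, compare counts, mean probabilities and fractions flagged across grades. Calls concentrated in the first two suggest faulty labels, although homology-based annotations can echo model errors. Present the 8% as the call rate among proteins lacking enzyme annotation. Add the nonenzyme rate both with and without uncertain entries, since clear cases may be easier.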